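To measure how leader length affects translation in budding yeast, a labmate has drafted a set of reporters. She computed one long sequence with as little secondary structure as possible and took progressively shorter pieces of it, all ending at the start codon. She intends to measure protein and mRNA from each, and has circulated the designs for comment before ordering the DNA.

The order should wait, because these constructs differ in more than length. Minimizing structure can load a sequence with short cytosine-rich motifs that repress initiation, and each longer piece inherits more of them. Together with changing cap ends, this can make length look several times more costly than it is. How much each flaw contributes is unresolved, so fix both.

Keep about 45 nucleotides at the cap and the start codon context identical, and lengthen the region between them. Rerun the design with known repressive motifs and upstream start codons prohibited, even across junctions. Lacking a list, prohibit neighboring cytosines, though that rule is untested. Reward sequence diversity, check pairing within every complete mRNA, and count motifs and mildly enhancing adenine-rich tracts at each length. Add an independently designed leader to test for quirks and a cap-distant hairpin to test for scanning.

After verifying transcript starts, compare protein per mRNA. A tentative expectation is a halving between 50 and 500 nucleotides. If the drop is far larger, rewrite suspect segments without changing their length and measure again.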